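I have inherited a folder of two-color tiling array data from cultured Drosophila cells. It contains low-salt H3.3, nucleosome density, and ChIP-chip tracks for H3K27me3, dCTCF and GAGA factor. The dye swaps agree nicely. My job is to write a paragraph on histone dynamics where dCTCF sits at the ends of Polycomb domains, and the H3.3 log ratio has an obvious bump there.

Before I call that bump rapid exchange, what was hybridized? It was DNA from nucleosomes containing H3.3, which tells me their composition without telling me their age. Dye swaps only show that this measurement repeats.

These are also the very sites where the usual correlation reverses. At dCTCF boundaries, new-histone labeling drops below its surroundings despite the H3.3 peak, whereas both go up at GAGA factor sites. Reading the DNA on arrays offers no escape from that.

So I need a CATCH-IT track from this cell type. I will align probes on sharp H3K27me3 transitions, point every domain the same way, and select edges with dCTCF within 1 kb. Then I will compare labeling at the bump with labeling on either side, allowing for nucleosome depletion. GAGA factor sites will be my positive control, and dCTCF sites elsewhere my comparison.

If I cannot get that track, I will write: "H3.3 is enriched, although existing labeling data point to locally lower turnover." I should add that this rests on averages from a single cell line.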